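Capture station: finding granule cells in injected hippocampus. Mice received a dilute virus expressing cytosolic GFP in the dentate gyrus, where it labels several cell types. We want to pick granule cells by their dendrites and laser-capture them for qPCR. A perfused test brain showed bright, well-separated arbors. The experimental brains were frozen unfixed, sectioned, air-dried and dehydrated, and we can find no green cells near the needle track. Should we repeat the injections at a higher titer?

**Likely cause.** Freezing and thawing damage membranes, and soluble GFP apparently leaks out within seconds to minutes. More virus will not prevent this. Fixation hid the problem in your test brain.

**Fix.** Express eNpHR3.0-YFP or ChR2-YFP. Fused to these multipass transmembrane proteins, YFP still outlines somata and dendrites after drying, ethanol and xylene. Check that no 2A or IRES separates the two proteins. Farnesylated GFP is no substitute, since it also disappears.

Label about 10% of cells. Air-dry 10–12 µm sections for five minutes, then use 75%, 95% and 100% ethanol for 30 seconds each and xylene for one minute. Identify dendrites at 40× and capture the somata before they bleach. Try this on one unfixed brain first, because the evidence for retention is qualitative.

**If somata alone would do.** Pilot different handling before changing viruses. Embed tissue fresh, barely warm sections onto precooled slides, and keep them frozen until rapid passage through 70%, 95% and 100% ethanol and xylene. EGFP or tdTomato can then mark cell bodies, although dendrite visibility is untested.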